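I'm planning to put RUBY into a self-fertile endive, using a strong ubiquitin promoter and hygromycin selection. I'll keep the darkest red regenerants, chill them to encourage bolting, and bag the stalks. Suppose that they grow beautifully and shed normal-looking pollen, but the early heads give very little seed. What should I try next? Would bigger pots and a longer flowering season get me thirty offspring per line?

Both ideas assume that a plant which looks capable of breeding is capable of it. Structures can be present and intact while the work required of them fails, so inspection tends to overrate them. Drug-arrested Leishmania parasites can pass a viability stain, for example, although their cultures mostly fail to regrow.

Your pollen has passed only that sort of inspection. If it can't fertilise, extra weeks will buy more empty heads, and you may lose lines that you could have saved.

Endive's relative lettuce does this. With RUBY under its own ubiquitin promoter, uniformly deep red plants can be vigorous and have yellow pollen, yet set about 0–50 selfed seeds, seemingly from male sterility. I can only suspect it in endive, so test it.

Have staggered wild types ready from the first flower. Wipe their pollen onto tagged red heads, leave other heads to self, and compare filled seed, with selfed wild types as a control. If the pollen is at fault, the crossed heads should do better than the selfed red ones. In that case keep crossing, and try a weaker cassette for future seed stocks.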